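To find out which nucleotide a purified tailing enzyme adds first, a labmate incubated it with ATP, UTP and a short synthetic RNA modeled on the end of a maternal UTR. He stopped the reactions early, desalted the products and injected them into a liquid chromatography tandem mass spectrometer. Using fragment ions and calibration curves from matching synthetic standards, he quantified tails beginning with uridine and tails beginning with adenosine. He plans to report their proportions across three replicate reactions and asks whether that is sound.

A claim about uridine at the start of a tail may bring a known difficulty to mind. When tails are captured by adapter ligation, copied by RT-PCR and sequenced as amplicons, the first position can look far richer in uridine than it does by other methods. Since every read shares the preparation, a separately prepared library is then needed before the pattern can be interpreted.

Here, however, the reaction products themselves went into the mass spectrometer. No ligase, primer or amplification stood between the enzyme and the measurement, so that concern does not apply, and his plan is sound.

He should convert peak areas to amounts with his calibration curves, then divide the amount of product beginning with uridine by the total amount of extended product. He can do this for each reaction and report the mean and spread. The ATP and UTP concentrations and the incubation time belong beside the result, because the proportion describes the enzyme's choice on this substrate under those conditions.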